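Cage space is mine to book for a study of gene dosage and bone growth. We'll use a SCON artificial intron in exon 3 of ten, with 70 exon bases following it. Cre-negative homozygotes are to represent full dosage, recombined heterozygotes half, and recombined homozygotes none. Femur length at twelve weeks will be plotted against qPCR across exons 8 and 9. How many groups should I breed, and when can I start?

The group count assumes that an added intron costs nothing until it is switched. Yet its donor is active from the outset, and whenever it pairs with the wrong acceptor, a transcript is spoiled without necessarily vanishing from the RNA pool.

If SCON's donor reaches exon 4, my full-dosage mice will make some message that lacks 70 bases and is out of frame. The exon 8–9 assay will include it. I'd plot animals at higher doses than they really have, and if the baseline bones were already short, I'd underestimate the gene's effect. More replicates wouldn't repair either error.

So the schedule must allow for the downstream part of exon 3 being skipped, partly before Cre and perhaps entirely afterwards. Some labs see normal splicing with artificial introns and others don't, which means I need a pilot and can't borrow a correction factor. I'll compare wild-type, unrecombined and recombined tissue at both the distant junction and the junction of those 70 bases with exon 4. A lower relative value at the latter would support skipping, and I'll sequence products from exon 2 to several later exons to confirm it.

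I'll book four groups, adding true wild types, and start the main breeding after the pilot. The dosage axis will come from the exon 3–4 junction, unless the pilot shows appreciable retention of the cassette or its remnant, in which case I'll measure the junction between exon 3's two correctly joined parts.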